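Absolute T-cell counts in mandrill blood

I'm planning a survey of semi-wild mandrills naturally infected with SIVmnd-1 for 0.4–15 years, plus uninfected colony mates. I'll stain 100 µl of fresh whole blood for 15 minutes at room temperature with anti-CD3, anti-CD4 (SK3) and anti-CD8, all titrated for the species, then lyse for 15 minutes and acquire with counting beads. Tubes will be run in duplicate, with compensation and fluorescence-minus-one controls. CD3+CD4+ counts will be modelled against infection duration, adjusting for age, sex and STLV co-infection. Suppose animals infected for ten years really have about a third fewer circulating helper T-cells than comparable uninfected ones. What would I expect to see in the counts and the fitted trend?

Let's trace whether a missing helper cell becomes a missing count. We stain whole blood, lyse and count against beads, so we measure cells per microlitre directly, and CD8 expansion cannot create an apparent loss as it could with percentages.

Could infection hide CD4 from SK3? Viral envelope can compete near its binding site, and infected cells downregulate CD4. However, either effect would have to push a sizeable share of helper cells out of the gate. Only a tiny fraction are productively infected, and circulating envelope should be far too scarce to mask the rest. Species titration addresses basic cross-reactivity.

We also expect age to correlate with duration, but it is in the model, and the uninfected animals help define the age trend. That overlap should mainly widen the interval.

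So we should see CD3+CD4+ counts at ten years averaging about two-thirds of those in comparable uninfected animals, for example 800 against an illustrative 1,200 per microlitre. If the loss is gradual, the fitted trend will be negative, at roughly 40 cells per microlitre per year on that baseline, or 4% per year on a log scale. Individual animals will overlap considerably, but the trend should reflect the real decline.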